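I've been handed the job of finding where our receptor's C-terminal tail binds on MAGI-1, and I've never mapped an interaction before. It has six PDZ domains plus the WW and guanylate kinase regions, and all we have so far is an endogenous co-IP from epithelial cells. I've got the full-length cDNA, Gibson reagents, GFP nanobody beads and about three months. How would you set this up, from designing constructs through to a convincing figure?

I'd bet on a PDZ domain binding the receptor's last few residues, so keep that C-terminus untagged.

1. Weeks 1 to 3: Clone GFP fusions of full-length MAGI-1, each PDZ, the WW pair and the kinase region, using AlphaFold boundaries plus about ten residues each side. State your numbering (PDZ0 to 5 or 1 to 6).
2. Weeks 4 to 7: Coexpress with receptor in HEK293T and pull down, including GFP alone. If the receptor solubilises poorly, use mCherry fused to its tail. If single domains fail, try tandems.
3. Weeks 8 to 12: Mutate each hit's carboxylate-binding loop in full-length MAGI-1, and delete the receptor's last four residues. If a MAGI-1 mutant keeps or gains binding, another PDZ may be compensating, or possibly have been unmasked. Combine PDZ mutations and check that the receptor truncation still abolishes binding.

Show a domain map, the fragment screen and both mutants losing binding, with inputs and three quantified repeats.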